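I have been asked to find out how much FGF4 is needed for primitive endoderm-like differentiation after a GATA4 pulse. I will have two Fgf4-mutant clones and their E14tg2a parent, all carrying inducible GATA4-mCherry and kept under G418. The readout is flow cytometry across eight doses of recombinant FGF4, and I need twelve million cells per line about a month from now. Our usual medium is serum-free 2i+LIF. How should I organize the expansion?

My first instinct is to treat all three lines alike in our usual medium, since MEK is inhibited anyway. That could leave me badly short. People who grow these mutants find that they proliferate much more slowly during long-term serum-free 2i+LIF culture. Nobody knows why, and I have no firm figure for the size or onset that I could build into a calendar.

The main decision is therefore to include serum from the thaw. I will use fibronectin and N2B27 with 1 µM PD0325901, 3 µM CHIR99021, 10 ng/ml LIF and 10% fetal bovine serum. It is a workable medium, though not a proven best.

Next come the numbers. At each passage I will calculate F, the cells harvested divided by the cells seeded, and split no more thinly than 1:F. Reaching N cells in k passages takes at least N/F^k starting cells. If F were 4, twelve million cells in three passages would need 187,500. That assumes a steady F and that I replate everything, so I will seed extra to cover an early frozen bank.

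Serum must come out at least one day before the pulse. Its influence may persist beyond that, and I could mistake it for a genotype effect. The parental stock can remain serum-free, but the parental cells I assay must share the mutants' serum history.

What if the project later demands weeks without serum? I would first count both clones and the parent for several weeks with and without it, ideally alongside a mock-edited subclone. If nothing slowed, I could stay serum-free. If controls slowed too, or serum did not help, I would examine the medium, G418 selection and clones. If only mutants slowed, I would try a shorter serum-free period and gentle splits, keeping a backup in serum.

This dose series has no such demand, so all three experimental cultures go into serum on day one and leave it together.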